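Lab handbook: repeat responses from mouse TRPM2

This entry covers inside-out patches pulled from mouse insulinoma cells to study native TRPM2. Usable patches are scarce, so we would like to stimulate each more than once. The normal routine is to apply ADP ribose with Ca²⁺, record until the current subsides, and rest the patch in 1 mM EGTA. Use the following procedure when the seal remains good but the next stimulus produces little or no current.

1. Keep the patch. EGTA leaves roughly 1 nM Ca²⁺, apparently enough to hold human TRPM2 inactivated through very tight binding. The evidence is qualitative, and mouse channels may differ.

2. Switch to 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES (pH 7.1 with NaOH). This step matters most, because low picomolar Ca²⁺ lets trapped channels escape.

3. Keep Mg²⁺ and ADP ribose out of this line. The former weakens Ca²⁺ buffering, and the latter delays recovery.

4. Have 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath lines, so that lipid depletion and TRPM4-like currents do not confuse the reading.

5. Match the CDTA wash to the length of the failed EGTA rest, then stimulate for 1–2 s. A response only now suggests trapping.

6. Find a suitable interval between ten seconds and several minutes, pulsing sparingly, since every test spends recovered channels.

7. Analyze repeat responses separately. Recovery may be partial, subsequent inactivation may be faster, and CDTA might remove structural metals. Skip this treatment whenever EGTA suffices.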